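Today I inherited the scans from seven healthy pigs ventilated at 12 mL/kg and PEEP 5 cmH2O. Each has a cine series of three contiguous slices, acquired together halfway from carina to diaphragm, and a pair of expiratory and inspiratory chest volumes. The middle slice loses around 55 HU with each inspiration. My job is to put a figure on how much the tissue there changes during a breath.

The tissue I see at expiration has moved caudally by inspiration, so I need to know what replaces it. It comes from slightly nearer the hila, where pig lung is denser by something like 3 HU/mm. That would offset some of the inflation, making 55 HU a likely underestimate.

I'll strip out large vessels and bronchi consistently, then fit a line through the three inspiratory cine means against position. Its slope is g, with cranial increases positive. Deformable registration of expiration to inspiration will give me the mean caudal shift, d, once I've inspected the alignment. I'll examine the thirds separately too, because healthy lungs move most in the middle and dependent ones.

My estimate is then the observed change minus g × d. A slope of 2.5 HU/mm and a shift of 4 mm would turn −55 into −65 HU.

Not every lab sees this gradient, and the correction is unvalidated. I'll check my slope's sign, compare tracked and fixed-plane changes in the volumes, and report both raw and adjusted figures.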